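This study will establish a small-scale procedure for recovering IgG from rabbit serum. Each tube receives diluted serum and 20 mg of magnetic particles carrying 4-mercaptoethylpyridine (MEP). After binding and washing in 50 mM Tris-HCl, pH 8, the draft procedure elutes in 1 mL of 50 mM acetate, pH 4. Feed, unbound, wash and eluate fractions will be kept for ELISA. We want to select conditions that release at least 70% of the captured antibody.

The particles will be at 20 mg/mL during elution. In a suspension this concentrated, 50 mM acetate can leave four fifths or more of the antibody bound, and further acidification may not help. Acetate strength will therefore be our primary variable.

Identically loaded aliquots will be mixed for ten minutes at 20 mg/mL in 0.05, 0.1, 0.25, 0.5 or 1 M acetate, all at pH 4. The leading candidate is 0.5 M, made from roughly 0.08 M sodium acetate and 0.42 M acetic acid, with the pH adjusted afterward. We expect it to release about three quarters in one step, with some loss of purity.

Release will be calculated from ELISA amounts as eluted IgG/(feed IgG − unbound IgG − wash IgG). Albumin will be checked by SDS-PAGE, since stronger buffer releases contaminants that inflate total protein readings.

We will adopt the weakest buffer that reaches 70% and keep the particle concentration fixed thereafter, because smaller elution volumes reduce release. Findings vary between laboratories, so our own aliquots will decide the choice.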